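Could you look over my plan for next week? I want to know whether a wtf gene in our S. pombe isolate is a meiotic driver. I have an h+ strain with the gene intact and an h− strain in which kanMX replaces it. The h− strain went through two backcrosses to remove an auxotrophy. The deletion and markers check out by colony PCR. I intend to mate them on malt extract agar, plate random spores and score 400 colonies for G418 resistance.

Your colony counts will come from the spores that escape killing, which means those inheriting either the driver or another effective antidote. Any earlier cross, including your backcrosses, could have converted a paralog into that antidote by copying in driver sequence. The frequency is unknown, but neither shared ancestry nor colony PCR excludes it.

First, list the wtf proteins closest to your gene's poison, putting antidote-only ones at the top and keeping imperfect matches. Sanger-sequence these entire genes and the target locus in both strains you will mate, priming from unique flanks. Compare each with its reference, the other parent and the driver, watching the last exon, repeat number and C terminus.

Should a suspect turn up, use another verified stock or delete it from both parents, and compare crosses with and without it. An unlinked suppressor in one parent would pull complete drive down to about two thirds, and one in both would hide it.

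If verified parents still give 50%, test a single integrated copy in a divergent isolate against empty vector before declaring the gene inactive.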